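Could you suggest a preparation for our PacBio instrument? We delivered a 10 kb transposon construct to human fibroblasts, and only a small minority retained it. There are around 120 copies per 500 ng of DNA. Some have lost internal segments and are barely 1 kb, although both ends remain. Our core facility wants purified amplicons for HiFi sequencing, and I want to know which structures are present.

Plan on amplifying all sizes in the same tube. Multiplying guessed efficiencies across 40 cycles would suggest that only the smallest survive, but that forecast fails when amplification is periodically purified and restarted. This happens before sequencing, so it applies to PacBio as it does to nanopore.

First, run six independent 500 ng reactions for six cycles with LongAmp Taq and outer primers. Bead-clean, label both ends in two cycles using nested primers with unique molecular identifiers and universal tails, and clean again.

Next comes the step that matters most. Take all the labeled DNA through ten universal-primer cycles with ten-minute extensions at 65°C. Purify on 1.0× beads, recover in 30 µl, and carry 10 µl into new mix, continuing until four rounds are done. You should see multiple bands spanning 1–10 kb.

Finally, confirm the core's input requirement and ask them to avoid size selection that removes your shortest products. Support for this schedule comes from proviruses, so pilot your construct and compare deduplicated lengths against limiting-dilution PCR. Separate by size only if long copies disappear.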